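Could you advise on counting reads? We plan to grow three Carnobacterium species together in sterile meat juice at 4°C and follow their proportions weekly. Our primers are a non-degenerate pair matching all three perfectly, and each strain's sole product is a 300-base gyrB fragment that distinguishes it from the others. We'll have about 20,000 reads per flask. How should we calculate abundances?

The usual method keeps only gyrB matches, and any such selection can skew a mixture if the discards contain much of certain members. Your genus brings that to mind. Broad degenerate primers such as F64/R353 also amplify parE, which then supplies 70–95% of Carnobacterium reads, so the two genes must be summed.

That loss requires parE to be amplified in the first place. Your primers give only gyrB from every strain in the flask, so there is nothing to pool.

Quality-filter as usual, assign reads to your three gyrB references, and divide each species' count by the flask's total assigned reads.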